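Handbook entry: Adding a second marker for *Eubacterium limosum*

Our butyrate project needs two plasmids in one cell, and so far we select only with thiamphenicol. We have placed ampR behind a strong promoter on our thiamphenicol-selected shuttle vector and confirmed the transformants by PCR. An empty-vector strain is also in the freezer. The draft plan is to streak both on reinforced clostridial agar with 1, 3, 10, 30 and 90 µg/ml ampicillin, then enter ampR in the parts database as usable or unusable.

Test carbenicillin alongside ampicillin, on agar and in broth, before entering a verdict.

1. Give carbenicillin most of the plates. In this species, ampR can fail on ampicillin agar yet work on carbenicillin, so the draft plan could discard a good marker.
2. Titrate each drug at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Expect a carbenicillin window of roughly 15–25 µg/ml, which a jump from 10 to 30 would skip. That estimate rests on limited evidence, so measure it in our strain.
3. Streak the two strains on opposite halves of each plate, so that they meet identical conditions.
4. Record the lowest dose that fully inhibits the control and the highest that supports the ampR strain, because these bound the window. If both stop together, subdivide the interval below that step.
5. Repeat in broth, where even ampicillin may select at low doses.
6. Plate fresh transformants beside a no-DNA control and verify the plasmid, because dense streaks can exaggerate resistance.
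7. Enter each drug and medium separately, since a failure applies only to the combination tested.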